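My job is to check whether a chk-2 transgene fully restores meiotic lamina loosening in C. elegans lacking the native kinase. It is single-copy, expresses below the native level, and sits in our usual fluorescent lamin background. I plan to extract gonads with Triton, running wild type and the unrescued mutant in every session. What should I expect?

A bad detergent batch won't fool me, since both controls run every time. But I would be certifying full recovery from an outcome that partial recovery might achieve. Once a test's modest requirement is met, all higher activities look alike.

I'm reminded of bacterial plasmids, where weakened inheritance proteins look fine when encoded beside their binding site, yet fail when supplied from another plasmid. Nobody knows why, but passing the easy arrangement plainly doesn't establish normal function. My transgene might likewise provide just enough phosphorylation for Triton to work, and I would overstate the rescue.

I can only suspect that for this line. Still, partial phosphorylation mutants can extract normally while largely failing to move lamin inward, so unextracted gonads need their own analysis. I'll take single equatorial planes, subtract background, and calculate rim over interior for each nucleus. Each gonad gets one score, its transition-zone mean divided by its mitotic mean, and pilot variance will set the numbers. If the rescued line scores reliably nearer 1 than wild type, I'll report incomplete rescue, however cleanly it extracts.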